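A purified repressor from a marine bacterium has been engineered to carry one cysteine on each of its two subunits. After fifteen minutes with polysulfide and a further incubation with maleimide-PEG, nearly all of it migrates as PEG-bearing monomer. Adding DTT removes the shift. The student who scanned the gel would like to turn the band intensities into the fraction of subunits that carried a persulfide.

Equating the shifted fraction with persulfide could give nearly 100% when the true value is zero. To see why, follow each starting form through labeling.

A plain thiol binds PEG through a bond that DTT cannot cut. A persulfide or longer chain binds it through an outer sulfur, so DTT releases it. An ordinary disulfide dimer stays dimeric. A sulfur-bridged dimer, however, can break during labeling and also yield monomer with releasable PEG.

Let P be the fraction of all subunits labeled as free persulfides or longer chains, B the fraction initially in sulfur-bridged dimers, and c the share of those converted to reversibly tagged monomer. The reversible signal is then S = P + cB. Measuring S supports sulfur incorporation but cannot separate its two sources.

The missing measurement comes from an unlabeled aliquot, run alongside on non-reducing SDS-PAGE without boiling. Its intensities give D = dimer/(dimer + monomer), and P cannot exceed roughly 1 − D. With D near zero, the usual reading holds. With D near one, the tagged monomer came from dimers.

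Treat this as bookkeeping, since the supporting evidence is qualitative and the cleavage mechanism is inferred.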